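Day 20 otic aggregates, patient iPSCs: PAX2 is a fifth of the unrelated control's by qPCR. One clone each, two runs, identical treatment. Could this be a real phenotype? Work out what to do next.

It could be real, but with one clone each I'd first suspect ordinary line variation, which can easily give a fivefold difference in otic induction. Two runs show that these clones differ, without tying that to the variant. Healthy lines can often share a BMP4 dose from one lot, but it may not suit your patient line.

I'd start with the existing samples, checking that the reference genes are stable and running PAX8, FBXO2 and EPCAM, then staining sections for PAX2, PAX8, SOX2 and E-cadherin. Fewer vesicles with normal PAX2 intensity would suggest inefficient induction. Well-formed otic vesicles with weak PAX2 would make a specific defect more interesting.

Next, I'd run both lines at zero, half, one and two times the current BMP4 dose, using one lot, matching aggregate size and sampling around days 8, 12 and 20 to catch a simple delay. Measure the outer epithelium in brightfield on day 3, since more BMP4 thins it. About 36 µm is a guide for healthy 3,500-cell aggregates in E6, but may not hold in your lab or patient line, so check it against day 20 otic markers at each dose. If the patient line catches up at its own optimum, line variation is the likelier explanation. Meanwhile, I'd check identity, mycoplasma and karyotype, including 20q11.21 gain.

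If the gap persists, I'd compare two or three patient clones with at least two unrelated controls over three independent differentiations, treating donor and clone as the units of comparison. The decisive test is rescue in an isogenic corrected line, or introducing the variant into the control if correction is difficult. Without a known variant, more patients and unaffected relatives are the best fallback.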